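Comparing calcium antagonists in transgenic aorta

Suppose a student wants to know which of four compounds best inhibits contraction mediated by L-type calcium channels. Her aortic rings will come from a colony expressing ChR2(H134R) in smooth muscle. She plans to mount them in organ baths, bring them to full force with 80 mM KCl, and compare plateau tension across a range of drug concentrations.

Blockers are usually tested against a maximal contraction, a practice that fails when bright blue light drives ChR2-expressing aorta. That contraction largely survives L-type block, so active drugs can seem inert. Here, however, the stimulus is KCl. Potassium depolarizes the muscle, and L-type block nearly abolishes the resulting contraction, including in rings that carry ChR2. Full force is therefore a sound starting point, and the standard procedure applies.

First, clean the aorta and cut rings about 2 mm long, treating the endothelium the same way in all of them. Mount them in Krebs solution at 37 °C, gassed with 95% oxygen and 5% carbon dioxide. Set the laboratory's standard resting tension and allow about an hour for equilibration.

Second, apply 80 mM KCl solution, prepared by replacing an equal amount of NaCl to preserve osmolarity. Wash and repeat until successive responses agree. The last plateau, measured above baseline, is that ring's reference.

Third, allocate rings from each mouse to the compounds, to vehicle and to 1 µM nifedipine. Incubate them for equal times and challenge again with KCl. Nifedipine should remove nearly all the response, while the vehicle ring tracks solvent effects and drift. Repeat with increasing concentrations of each compound.

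Fourth, divide each plateau by its own reference to obtain the remaining response, R. Inhibition is 1 − R(compound)/R(vehicle), using the vehicle reading from the same round. Plot this against log concentration and fit a curve for each compound, treating the mouse as the independent replicate.

Finally, compare the concentrations giving half-maximal inhibition, and use calcium current recordings to establish whether the leading compound acts on the channel itself. The student should go ahead with her comparison at full KCl force.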